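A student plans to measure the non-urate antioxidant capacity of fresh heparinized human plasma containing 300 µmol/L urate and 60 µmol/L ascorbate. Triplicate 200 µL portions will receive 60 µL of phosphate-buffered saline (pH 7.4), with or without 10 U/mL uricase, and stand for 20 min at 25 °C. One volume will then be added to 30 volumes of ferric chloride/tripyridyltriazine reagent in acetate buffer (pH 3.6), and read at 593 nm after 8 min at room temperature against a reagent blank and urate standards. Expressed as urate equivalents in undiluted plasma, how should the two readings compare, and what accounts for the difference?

Let's start with what reduces the iron. Urate and ascorbate each donate about two electrons, so we expect 300 µmol/L urate equivalents from urate and about 60 from ascorbate. Bilirubin, tocopherol and protein add very roughly another 100 to 150. We have 0.6 U of uricase against 60 nmol of urate, so 20 minutes is ample even below its optimal pH, and the end product, allantoin, gives essentially no colour.

We also make one hydrogen peroxide per urate, up to 230 µmol/L in the mixture. Could that consume ascorbate, or reoxidize ferrous iron in the assay? It could if much of it persisted, but it reacts slowly with ascorbate without free metals, which plasma keeps bound. Meanwhile, traces of catalase and peroxidase in fresh plasma should remove most of it during the wait. Even losing a fifth of the ascorbate would cost us only 12 µmol/L. A portion with added catalase would confirm that the loss is small.

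After correcting for the 1.3-fold dilution, we should see roughly 450 to 500 µmol/L without uricase and 150 to 200 with it. The difference of about 300 µmol/L is the urate removed, and the remainder fairly estimates non-urate ferric-reducing capacity.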